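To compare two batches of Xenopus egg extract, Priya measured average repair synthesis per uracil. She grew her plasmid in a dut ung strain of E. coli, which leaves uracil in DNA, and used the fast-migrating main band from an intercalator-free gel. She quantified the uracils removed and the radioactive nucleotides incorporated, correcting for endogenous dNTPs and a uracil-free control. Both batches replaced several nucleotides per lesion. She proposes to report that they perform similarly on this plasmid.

Her reading is sound. Patch lengths can be badly understated in egg extract when the substrate is sealed by ligation in vitro, because those circles are relaxed. Such preparations call for a comparison with gyrase-treated DNA.

Priya's plasmid came intact from bacteria, where it was already negatively supercoiled, and she used the supercoiled band. Gyrase treatment would have nothing to correct. She should divide corrected nucleotide incorporation by uracils removed for each batch, as planned, and report the averages with their uncertainty, the extract concentration and the substrate's supercoiled state.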